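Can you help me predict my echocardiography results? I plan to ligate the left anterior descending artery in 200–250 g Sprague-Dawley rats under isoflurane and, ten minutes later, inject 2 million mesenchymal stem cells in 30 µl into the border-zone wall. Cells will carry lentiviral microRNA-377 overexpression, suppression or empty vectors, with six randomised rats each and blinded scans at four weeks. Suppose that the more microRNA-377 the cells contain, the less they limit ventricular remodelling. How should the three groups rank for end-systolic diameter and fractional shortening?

After coronary ligation, the infarcted wall thins and the ventricle dilates and contracts less effectively. End-systolic diameter rises, while fractional shortening, the difference between diastolic and systolic diameters divided by the diastolic diameter, falls. Systolic diameter usually grows proportionally more, so cells that limit remodelling should give both a smaller end-systolic diameter and greater shortening.

The injection could itself affect the outcome. A needle tears some fibres, and 30 µl distends a wall only roughly 1.5–2 mm thick, provoking local inflammation and repair. However, that volume is only around 5% of the left ventricular muscle volume, whereas ligation commonly injures roughly a third. Every group also receives the same needle, fluid and cell number, along with the same potentially cardioprotective isoflurane. These effects could shift all three groups, but would have to differ systematically by construct to reorder them, and nothing here suggests that they would.

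Lentiviral handling could also alter cell fitness. The empty-vector cells share that exposure, however, and ordinary washing should leave too little free vector to modify much host myocardium. Any change in cell survival or secretion caused by microRNA-377 itself is part of the proposed effect. Suppression does require some endogenous microRNA to act on, so baseline expression and knockdown efficiency will influence how far that group separates from the control.

Under the stated assumption, end-systolic diameter at four weeks should be largest with overexpression, intermediate with empty vector and smallest with suppression. Fractional shortening should run in the opposite order, highest with suppression, intermediate with empty vector and lowest with overexpression. These are the expected rankings of group means, with the clearest difference between suppression and overexpression.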